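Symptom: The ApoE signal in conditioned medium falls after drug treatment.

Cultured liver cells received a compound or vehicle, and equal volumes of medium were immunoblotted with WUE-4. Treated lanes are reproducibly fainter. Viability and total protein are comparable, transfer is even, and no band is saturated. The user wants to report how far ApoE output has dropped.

Action: Digest both treated and vehicle samples with neuraminidase before quantifying the drop. Incubate one aliquot of each with broad-specificity enzyme for an hour at 37°C, and an equal aliquot with buffer only. Add SDS sample buffer afterward, then load the partners on one gel.

Reason: Sialylation lowers the WUE-4 signal despite SDS-PAGE. Some treatments increase it, as inhibition of microsomal triglyceride transfer protein can in primary hepatocytes. A faint lane may therefore hold just as much ApoE, and loading controls will not reveal this.

Calculation: Total the ApoE bands in each lane and divide digested by mock to obtain the gain, G. Multiply the mock treated-to-vehicle ratio by G(treated) / G(vehicle). A decrease that survives this correction supports a real loss of ApoE from the medium.

Verification: Upper bands should merge downward, longer digestion should add nothing, and an enzyme-only lane should be blank. Check linearity again. The effect is documented only narrowly, so measure G for each treatment. Until then, describe the result as reduced immunoreactivity.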